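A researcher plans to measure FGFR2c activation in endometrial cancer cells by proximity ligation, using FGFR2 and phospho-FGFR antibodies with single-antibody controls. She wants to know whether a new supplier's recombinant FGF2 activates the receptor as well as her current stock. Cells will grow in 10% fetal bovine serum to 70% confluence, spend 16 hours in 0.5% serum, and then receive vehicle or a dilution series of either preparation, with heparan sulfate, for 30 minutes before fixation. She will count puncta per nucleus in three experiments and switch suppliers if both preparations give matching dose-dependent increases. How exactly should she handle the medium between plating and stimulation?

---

The decision rests on whether two FGF2 preparations give matching responses in identically treated cells. Growth factors left over from 10% serum could raise baseline phosphorylation, but 16 hours in 0.5% serum should reduce this, and the vehicle wells measure what remains.

Endometrial cancer cells may also secrete their own FGFs overnight, so the vehicle condition is not necessarily free of ligand. Conversely, replacing the medium just before stimulation would remove those factors while adding fresh serum and disturbing temperature and pH. Either could matter for a claim about ligand-independent activity. Here both preparations meet the same background, and a background high enough to hide stimulation would flatten both curves, failing her requirement for dose-dependent increases. It is unlikely to produce a false approval.

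Saturation could make unequal preparations look alike at one high dose, but the dilution series addresses that through the rising part of the curves. Heparan sulfate could enhance endogenous FGF signalling, but it is present in the vehicle wells too. Thirty minutes may not be the peak response, yet it is the same interval for both stocks.

None of these concerns is likely to distort the supplier comparison, so routine handling should suffice. She should grow the cells to 70% confluence in 10% serum, rinse once with warm serum-free medium, and add equal volumes of 0.5% serum medium for 16 hours. Without another medium change, she should add vehicle or FGF2 in the same small volume, with the same final heparan sulfate concentration, and fix each well 30 minutes later. If the curves match across the three experiments, switching suppliers is reasonable.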